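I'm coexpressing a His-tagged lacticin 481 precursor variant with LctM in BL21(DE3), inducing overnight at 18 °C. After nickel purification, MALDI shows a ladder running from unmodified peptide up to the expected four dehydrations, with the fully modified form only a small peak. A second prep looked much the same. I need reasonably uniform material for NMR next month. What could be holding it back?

My best bet is too little active LctM for the amount of precursor. The ladder shows that the enzyme works, but it is large and often poorly soluble, while the peptide accumulates quickly. Check for LctM in the soluble and pellet fractions. To improve the ratio, put the precursor on a lower-copy plasmid, or under a separate promoter so you can induce it a few hours after LctM. Also try cooling the culture before adding 0.1 to 0.2 mM IPTG, and harvesting at 20 and 40 hours.

The next possibility is that your variant is a poor substrate, particularly if you changed residues beside a Ser or Thr, or in the leader. Run wild-type LctA in the same vector alongside it in 50 mL cultures. If both give ladders, fix the expression. If only the variant does, use MS/MS to locate the skipped sites and restore their neighbours where you can. Peaks at +80 Da would suggest that phosphate elimination is stalling.

The precursor may also be aggregating before LctM finishes, which a denaturing purification would hide. If the pellet peptide is less modified, purify only the soluble fraction or add an N-terminal SUMO fusion.

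Given your deadline, I'd purify His-tagged LctM now and try finishing your existing material in vitro, with the leader still attached. Start with 20 µM peptide and 2 µM enzyme in 50 mM HEPES at pH 7.5, with 10 mM MgCl2, 2 to 5 mM ATP and 1 mM TCEP. Incubate at 25 °C and check by MALDI at 2 hours and overnight. If it still stalls, scale up and isolate the fully dehydrated form on a shallow C18 gradient, which usually works better after leader removal.

Before committing to NMR, check for free thiols with NEM, because ring closure doesn't change the mass. Allow for about 1 mg of purified core to give 0.5 mM in a standard tube.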